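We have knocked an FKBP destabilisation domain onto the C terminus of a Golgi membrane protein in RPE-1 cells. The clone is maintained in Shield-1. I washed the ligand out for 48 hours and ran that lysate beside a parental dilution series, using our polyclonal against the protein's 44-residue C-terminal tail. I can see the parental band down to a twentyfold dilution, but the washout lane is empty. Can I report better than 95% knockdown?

Not yet, because your dilutions measure sensitivity to untagged protein. Attaching a domain to the tail can abolish a tail serum's binding altogether, even after denaturation. Your lane could be empty although washout did nothing. This is a known possibility with little evidence on its frequency, so test your own serum.

1. Prepare parental and knock-in lysates, both with Shield-1 and after washout.
2. Probe duplicate membranes with the tail serum and an antibody to the other end of the protein.
3. Look first at the knock-in kept on Shield-1. You need a band shifted upward by about 12 kDa. Without one on either membrane, you have not confirmed expression.
4. If both antibodies show it, either will serve. If only the second does, keep the tail serum just for spotting leftover native protein.
5. Repeat your dilution series using knock-in lysate from cells on Shield-1. With linear, loading-normalised fusion signals, report 1 − (washout / Shield-1).
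6. Inspect smaller bands, since cleavage could free part of the protein from its degron.

Claim knockdown only if the shifted band weakens upon washout.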